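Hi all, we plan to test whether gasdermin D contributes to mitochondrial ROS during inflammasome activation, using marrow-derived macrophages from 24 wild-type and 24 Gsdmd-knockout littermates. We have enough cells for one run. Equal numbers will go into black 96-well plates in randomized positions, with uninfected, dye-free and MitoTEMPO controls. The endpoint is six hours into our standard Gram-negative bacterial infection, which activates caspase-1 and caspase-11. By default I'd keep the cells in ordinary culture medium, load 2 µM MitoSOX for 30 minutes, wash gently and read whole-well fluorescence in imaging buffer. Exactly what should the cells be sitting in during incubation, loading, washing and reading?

Let's start with what will be in the wells at six hours. With caspase-1 and caspase-11 active, many wild-type macrophages will have formed gasdermin D pores and ruptured, while the knockouts will be at least partly protected. When we wash, we lose cell contents and remnants preferentially from the wild type. Whole-well fluorescence then mixes ROS per cell with how much material remains, which could hide or reverse a real difference. Equal seeding and randomization cannot fix that, nor can our dye-free or MitoTEMPO controls, and we have only one run.

So we need to limit rupture while leaving gasdermin D active. A caspase inhibitor or disulfiram would block the process we are testing. Glycine at about 5 mM suppresses the final membrane rupture while allowing the pores to form. Ordinary medium contains only about 0.1 to 0.4 mM, and protection is reversible, so a glycine-free wash could undo it. Glycine could influence redox metabolism, but giving it to both genotypes and all controls keeps that exposure matched.

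We still won't have healthy cells. Those with pores can depolarize and take up MitoSOX differently, and oxidized dye can brighten on nuclear DNA. Glycine therefore reduces the loss of cells without guaranteeing that their signal is mitochondrial, so we need to see where that signal sits.

Unsupplemented medium carries a serious risk of turning this into a lysis assay, so we keep 5 mM added glycine in every well at every step. We use culture medium plus glycine from the start of infection, including any medium changes. We load 2 µM MitoSOX for 30 minutes at 37 °C in phenol-red-free, HEPES-buffered HBSS with calcium, magnesium, glucose and glycine, then wash gently and read in that same warm buffer without dye. As our one precaution, we image the plate immediately after reading to check that cell retention is comparable and that nuclear staining is not driving the difference.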